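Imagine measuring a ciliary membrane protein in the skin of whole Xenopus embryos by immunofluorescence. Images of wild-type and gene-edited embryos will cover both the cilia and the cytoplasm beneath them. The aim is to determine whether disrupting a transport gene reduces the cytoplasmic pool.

Signal rises with antigen and with fluorophores delivered per antigen. If wild-type signal falls below detection, anything less looks equally blank. Conjugated secondaries thus hide reduced cell-body Cdh23 staining in zebrafish hair cells, despite labelling bundles. Biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide deliver more fluorophores, exposing that pool.

Whether this frog protein needs that gain is unknown, so compare both methods on wild type with one primary, confirming specificity with target-deficient and no-primary controls. Two blanks settle nothing. Retain the conjugate if the pools agree, and amplify if specific cytoplasmic signal requires it.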